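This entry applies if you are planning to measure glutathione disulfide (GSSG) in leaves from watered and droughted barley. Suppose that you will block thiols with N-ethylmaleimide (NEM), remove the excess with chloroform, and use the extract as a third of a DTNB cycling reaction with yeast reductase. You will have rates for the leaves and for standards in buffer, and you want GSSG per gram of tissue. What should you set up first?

Replace the chloroform with octanol. With neutralized GSSG standards at this loading, dichloromethane loses about half the rate, chloroform somewhat more and ethyl acetate the most, while octanol loses very little. Expect leaves to read low against unextracted standards too, although the size of the loss in plant material is uncertain. The octanol procedure is supported in human blood, so check recovery of GSSG spiked into your barley. Deproteinize with trichloroacetic acid, extract three times with five volumes of octanol, neutralize the lower layer, and process your standards the same way.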